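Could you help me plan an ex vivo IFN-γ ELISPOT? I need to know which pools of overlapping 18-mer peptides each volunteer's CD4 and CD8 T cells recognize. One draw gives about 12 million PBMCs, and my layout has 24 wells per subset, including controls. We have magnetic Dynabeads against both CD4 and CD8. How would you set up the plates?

Make one anti-CD8 separation and plate both fractions, because depleting two halves would fill only half your wells. Bead-bound CD8 cells need no added antigen-presenting cells and give roughly as many spots as CD4-depleted PBMCs. The unbound cells supply your CD4 assay. Resuspend each fraction in 2.4 ml and plate 100 µl per well.

Use each peptide at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. Capturing CD4 cells on beads or giving them the higher dose may each cut counts about threefold. That evidence is thin, so first check the separation and doses in known responders.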